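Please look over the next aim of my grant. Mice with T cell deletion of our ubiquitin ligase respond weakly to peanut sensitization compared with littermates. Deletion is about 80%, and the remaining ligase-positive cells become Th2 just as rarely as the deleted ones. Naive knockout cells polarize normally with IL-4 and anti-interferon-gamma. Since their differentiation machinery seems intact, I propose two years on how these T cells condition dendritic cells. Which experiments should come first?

Your cultures were given IL-4, whereas T cells in the mouse must largely provide it for each other. Added cytokine may bypass the very step that needs the ligase. The same dependence weakens your other argument, because the ligase-positive minority could be failing for lack of IL-4 from the majority. Neither observation excludes an intrinsic requirement.

Open the aim with mixed bone marrow chimeras. Use irradiated CD45.1 recipients, with half the marrow from CD45.2 mutants and half from CD45.1/CD45.2 controls. This should roughly triple the gene-sufficient fraction, to 60%. Sensitize no sooner than eight weeks later. For each donor, measure GATA3+ IL-4+ frequency, the GATA3-high to GATA3-low ratio, and IL-4 within each gate, and analyse them as pairs from each mouse.

Write three branches into the proposal. If controls respond well and mutants do not, study the ligase inside T cells. If both respond normally, an environmental mechanism is probable and the dendritic cell work is reasonable. If controls respond poorly relative to control-only chimeras, lower the mutant contribution and repeat. Present IL-4 shortage as a hypothesis, since chimeras do not identify the missing signal.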